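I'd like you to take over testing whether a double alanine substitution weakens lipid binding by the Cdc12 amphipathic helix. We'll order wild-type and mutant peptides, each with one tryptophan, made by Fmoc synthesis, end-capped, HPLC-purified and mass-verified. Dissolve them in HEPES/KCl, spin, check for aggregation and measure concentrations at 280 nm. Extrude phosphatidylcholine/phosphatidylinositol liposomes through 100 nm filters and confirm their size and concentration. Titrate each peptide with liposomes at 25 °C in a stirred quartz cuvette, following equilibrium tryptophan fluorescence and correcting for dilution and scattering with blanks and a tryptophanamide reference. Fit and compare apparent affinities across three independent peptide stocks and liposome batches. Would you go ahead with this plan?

Our signal comes from tryptophan moving out of water into the membrane interface, which usually shifts its emission to shorter wavelengths and brightens it. We need to ask whether anything besides binding strength could separate the two titration curves.

We can start with the peptides. Capping removes terminal charges that could distort binding to an anionic membrane, while purification and mass verification address synthesis errors. Residual trifluoroacetate is likely, but at micromolar peptide concentrations it should be negligible in HEPES/KCl, and measuring absorbance avoids any weighing error from counterions. Amphipathic helices can also self-associate and bury their tryptophan, which the spin and aggregation check address.

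On the optical side, liposomes scatter increasingly as we add them, potentially bending the curve. Blanks remove scattered light reaching the detector, and tryptophanamide, which barely binds membranes, reports the loss of real fluorescence. The mutant might have a different brightness when bound, but fitting each curve with its own amplitude separates that from affinity. If it binds too weakly to approach saturation, we would obtain a limit on affinity, which could still answer the question.

Then we consider the membrane. Septins prefer micron-scale curvature, so 100 nm vesicles might look like a mismatch. However, that preference belongs to assembled septins, and we are comparing isolated helices on the same surface. Smaller vesicles offer packing defects that should help insertion, and phosphatidylinositol supplies negative charge. The tryptophan itself may contribute to binding, but both peptides carry it, and apparent affinity is an appropriate basis for comparison.

None of these risks seems likely to create or conceal a substantial difference, given the controls already included. We can be fairly confident that the experiment will show whether the substitution weakens this helix's binding to these liposomes, so I would go ahead as planned.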